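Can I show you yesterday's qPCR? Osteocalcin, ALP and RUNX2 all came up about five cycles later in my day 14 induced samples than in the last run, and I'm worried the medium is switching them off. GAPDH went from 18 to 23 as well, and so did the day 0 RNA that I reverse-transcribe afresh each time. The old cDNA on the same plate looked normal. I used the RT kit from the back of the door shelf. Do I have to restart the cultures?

No, keep the cultures going. This looks like poor reverse transcription. GAPDH shifted as much as your targets, so normalised expression is about unchanged, and your medium can't have affected the day 0 RNA. The normal old cDNA clears the qPCR itself.

That kit is the main suspect, since enzymes suffer from repeated warming in the door. Reverse-transcribe the day 0 RNA and one day 14 sample with both it and a fresh kit, using equal input, then run GAPDH beside the old cDNA. If the fresh kit restores a Ct near 18, remake all the cDNA with it rather than using yesterday's numbers.

If both stay late, check RNA concentration and integrity, and replace the water. Keep the new kit deep inside the freezer.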